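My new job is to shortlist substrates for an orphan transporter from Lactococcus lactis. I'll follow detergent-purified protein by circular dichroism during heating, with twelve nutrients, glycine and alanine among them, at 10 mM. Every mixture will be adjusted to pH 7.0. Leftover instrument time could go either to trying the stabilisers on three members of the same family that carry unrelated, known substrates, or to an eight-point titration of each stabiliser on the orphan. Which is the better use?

The obvious worry is that the additives will change the pH, but adjusting every mixture takes care of that. What bothers me more is that I'd be reading a response over buffer as a sign of selectivity. A buffer blank shows that an additive does something. It can't show that the identity of the protein matters, and a titration can't either, because a general effect may also grow with dose. So a smooth alanine curve could persuade me to shortlist alanine, and send a colleague after uptake that doesn't exist.

Detergent-purified mitochondrial carriers give me grounds for caution. Just 10 mM glycine or alanine can stabilise them by around half a degree to one degree, even when they transport neither. With no established mechanism, I can't say whether a bacterial protein will follow suit, or by how much. I can say that precise repeats, two similar hits and ten inactive nutrients wouldn't tell me.

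I'll use the three relatives. Each stabiliser goes onto all four proteins at 10 and 50 mM, with buffer, detergent and lipid matched as far as possible. I'll calculate shifts from each protein's own additive-free melt and take errors from independent preparations. Compounds that move the relatives about as much as the orphan will be marked probably nonspecific, and those selective for the orphan will be shortlisted for transport assays.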